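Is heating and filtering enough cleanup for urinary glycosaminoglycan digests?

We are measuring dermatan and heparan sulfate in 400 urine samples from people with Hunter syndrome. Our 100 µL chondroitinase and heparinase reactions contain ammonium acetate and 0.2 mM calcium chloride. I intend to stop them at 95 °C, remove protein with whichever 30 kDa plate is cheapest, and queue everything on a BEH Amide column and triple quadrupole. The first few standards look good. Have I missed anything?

Add 5.3 µL of 50 mM EDTA after digestion, before heating, for 2.5 mM final. Heat handles the enzymes, but the EDTA is there for your column. Calcium passes through the filter, and without EDTA, BEH Amide reportedly loses resolution quickly, letting overlapping isomers inflate results. Confirm that EDTA exceeds calcium plus magnesium, counting what the urine brings.

Buy regenerated cellulose plates, since polyethersulfone and polypropylene ones can leach PEG-like polymers.

The evidence comes from one laboratory and the mechanism is presumed, so validate in urine and watch isomer resolution in a repeatedly injected pool.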